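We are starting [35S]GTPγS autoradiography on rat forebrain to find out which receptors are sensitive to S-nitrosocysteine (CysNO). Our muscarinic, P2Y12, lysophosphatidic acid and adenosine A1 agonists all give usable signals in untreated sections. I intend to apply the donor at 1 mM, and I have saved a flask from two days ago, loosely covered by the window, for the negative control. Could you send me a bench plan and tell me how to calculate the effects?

The most important change is to treat the window flask as an experimental condition. CysNO exposed to light and air for that long can wipe out nearly all receptor-stimulated binding. Using it as your reference could make inhibition by fresh donor look like enhancement and conceal which receptors are sensitive. Neither lost color nor lost absorbance proves it harmless.

1. Make donor just before use. Combine one volume each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. Leave it for ten minutes in the dark, neutralize with 1.5 volumes of 100 mM NaOH, and check the concentration near 335 nm.
2. Assign adjacent sections to no treatment, pH-matched vehicle, fresh donor and aged donor. Treat for one hour during GDP loading, shielded from light, with 1 mM EDTA and no dithiothreitol.
3. Measure basal binding in every group, since fresh donor can increase it. Percent of control is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
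4. Judge the flask against untreated and vehicle sections at all four receptors. Fresh donor should enhance muscarinic responses, reduce P2Y12 and lysophosphatidic acid responses, and leave A1 nearly alone. If the flask suppresses all four, suspect nonspecific interference and drop it as a control. If it proves inactive, you may use it.
5. In parallel sections, add 1 mM dithiothreitol or reduced glutathione during radioligand labeling. The effects of fresh donor should disappear.
6. Repeat with fresh S-nitrosoglutathione, and compare with nitroprusside and 8-bromo-cGMP. A reversible effect limited to S-nitrosothiols supports S-nitrosylation without excluding S-thiolation.

The warning about aging rests on qualitative evidence for one donor under one storage condition. Breakdown products are probably responsible, but their identity, how fast they act and whether thiols reverse their action are unsettled. Step 4 tells you how your own flask behaves.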